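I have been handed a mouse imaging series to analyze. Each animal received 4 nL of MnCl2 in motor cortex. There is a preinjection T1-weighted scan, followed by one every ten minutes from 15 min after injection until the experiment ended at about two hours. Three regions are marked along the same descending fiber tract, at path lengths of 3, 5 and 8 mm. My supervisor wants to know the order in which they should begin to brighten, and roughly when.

A hasty answer could go wrong by discarding distance here, just because it is a poor guide in overnight experiments. That problem arises when scans come long after arrival, such as at 6 and 24 h. By then the small deposit is emptying, so even a brainstem target can fade while a nearer region downstream of the striatum keeps gaining.

My series ends at about two hours, while manganese is still making its first trip down one tract. I can therefore rank these regions by distance as usual.

1. I divide path length by speed. At about 5 mm/h, the estimates are 36, 60 and 96 min. All fall inside the imaging window, and they are separated by more than the scan interval. The speed comes from optic nerve, so I trust the order more than the exact times.

2. I locate each injection by its dark core near 30 min and check the path lengths, since a misplaced deposit could label different fibers.

3. I align and intensity-normalize the images, then place regions about 0.3 mm wide on the tract. I check the surrounding tissue so that diffusion does not pass for transport.

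4. I calculate enhancement as 100 × (S(t)/S(pre) − 1), where S is mean regional intensity. I use the preinjection image because a 30 min reference could already contain some of the arrival I want to measure.

5. I define onset as the first of two consecutive scans above a noise threshold that I set beforehand. Detection may lag arrival because enough manganese has to accumulate.

6. I fit onset against path length, with animal as a random effect. Any region that never crosses the threshold gets reported as undetected within the series.

I will tell my supervisor to expect the nearest region first and the farthest last, at roughly half an hour, one hour and an hour and a half.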